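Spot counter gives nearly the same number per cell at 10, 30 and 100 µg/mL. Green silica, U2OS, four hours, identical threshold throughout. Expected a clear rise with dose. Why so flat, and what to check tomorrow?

You are most likely counting endosomes rather than particles. Higher doses pack more particles into each unresolved spot, so brightness rises while the count barely changes.

Tomorrow, measure background-subtracted integrated intensity per cell in your existing images, checking for saturated pixels. If it rises with dose, use that readout, dividing by single-particle intensity at identical settings to estimate numbers. Exclude surface clumps, which silica can form without serum even when the suspension looks fine. Counters cannot split these, so if you see them after serum-free dosing, repeat with serum.

Also run the counter on untreated cells. Similar counts there mean it is detecting green autofluorescence or noise, so reset the threshold against that control.

If controls are clean and intensity is flat too, inspect the dosing medium for clumps, then repeat with freshly sonicated particles at 1, 3, 10 and 30 µg/mL for one hour to test for saturated uptake.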